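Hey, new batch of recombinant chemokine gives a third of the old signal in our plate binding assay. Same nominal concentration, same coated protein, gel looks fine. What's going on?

My best bet is that less of the new batch is correctly folded. Chemokines with scrambled disulfides look normal on a reducing gel but often bind poorly. The other main possibilities are a lower true concentration, through adsorption, aggregation or different quantitation, and poorer detection if you rely on a tag or biotin.

Spin both stocks and measure them by A280, provided they are carrier free. Then run full titrations on one plate, including uncoated wells. If the old batch is now weak too, replace the coating and detection reagents. A rightward shift with the same plateau suggests less active material, while a lower plateau points towards different labelling or oligomerisation. Coating both batches directly and probing with your detection reagent gives a rough check on the label.

For folding, compare them on a nonreducing gel and, ideally, by reversed-phase HPLC with intact mass. Extra disulfide-linked bands or a shifted peak suggest misfolding, and the mass reveals clipping too small to see on a gel.

Correct for a concentration error or relabel if needed, but refold or replace misfolded material. If it was purchased, send the supplier your paired curves and request another lot. Make dilutions in low-binding tubes with 0.1% BSA, and save some old batch as your reference.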